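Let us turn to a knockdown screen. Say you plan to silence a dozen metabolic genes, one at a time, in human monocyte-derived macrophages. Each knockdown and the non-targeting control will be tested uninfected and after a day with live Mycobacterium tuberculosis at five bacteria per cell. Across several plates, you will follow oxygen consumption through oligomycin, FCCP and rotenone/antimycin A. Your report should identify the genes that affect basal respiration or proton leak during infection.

The default subtraction will give your infected controls negative values, because FCCP sends their final reading above baseline. Pair every condition with wells that skip FCCP. Subtract those wells' rotenone/antimycin A rate from baseline for basal respiration, and from the oligomycin rate for leak.

You can safely write, "Background was measured without FCCP, which inflates it in heavily infected macrophages." Adding "by activating NADPH oxidase" goes too far, since other host oxidases or the bacteria might be responsible. Use the shorter sentence, and call your hits from the corrected values.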